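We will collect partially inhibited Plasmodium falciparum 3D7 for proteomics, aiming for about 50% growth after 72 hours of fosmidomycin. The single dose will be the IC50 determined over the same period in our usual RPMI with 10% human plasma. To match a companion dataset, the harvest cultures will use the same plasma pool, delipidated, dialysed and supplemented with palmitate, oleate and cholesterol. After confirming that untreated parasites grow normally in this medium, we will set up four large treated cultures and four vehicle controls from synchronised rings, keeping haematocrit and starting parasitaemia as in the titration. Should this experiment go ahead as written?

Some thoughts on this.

Will the measured IC50 still give half growth in the harvest cultures? Duration, haematocrit and starting parasitaemia match, and the plasma pool is the same. That leaves delipidation and dialysis as the main change.

Could drug binding matter? Fosmidomycin is small, very polar and barely protein bound, so I expect little change in free concentration. Could the medium simply be inadequate? Your check on untreated growth should catch that.

But does normal growth imply normal drug sensitivity? I doubt it here. Fosmidomycin blocks isoprenoid precursor synthesis in the apicoplast, and loss of protein prenylation is a major reason the parasites die. External prenyl alcohols such as geranylgeraniol can partly relieve that block. Plasma carries isoprenoid lipids, which delipidation should largely remove. Palmitate, oleate and cholesterol do not replace them, since the parasite cannot turn those into prenyl groups.

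Why would the vehicle cultures miss this? Untreated parasites make their own isoprenoids, so they may not need an outside supply. The loss would show only when synthesis is inhibited. Your usual plasma may thus be giving some protection that is built into the IC50.

What would that do to the harvest? I expect the same dose could inhibit considerably more than 50% in the stripped medium. With a steep dose response, even a modest shift could leave little material and a proteome dominated by arrested or dying parasites. I am more confident of the direction than of the size, because I don't know how much usable isoprenoid your pool contains.

I would not go ahead as written. Repeat the 72 hour titration in the actual batch of delipidated, supplemented medium, alongside the growth check you already plan. Then use that IC50 for the large cultures and keep the rest of the design.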